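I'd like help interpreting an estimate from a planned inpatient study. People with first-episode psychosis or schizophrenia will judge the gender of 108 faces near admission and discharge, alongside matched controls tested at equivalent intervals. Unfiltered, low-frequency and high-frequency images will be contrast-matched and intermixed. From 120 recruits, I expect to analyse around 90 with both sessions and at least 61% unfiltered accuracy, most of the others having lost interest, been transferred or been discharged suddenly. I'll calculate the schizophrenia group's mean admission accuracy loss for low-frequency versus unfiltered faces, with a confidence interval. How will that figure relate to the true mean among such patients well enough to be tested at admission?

If the estimate proved wrong despite contrast matching, intermixed trials and matched controls, the unseen step would be selection into the analysis. An admission measurement is being retained only for people who also complete a discharge session. The resulting bias equals the fraction omitted multiplied by the difference in mean accuracy loss between those retained and those omitted.

With about a quarter missing, a two-point bias would require the groups to differ by eight percentage points in their low-frequency loss specifically. Being generally less attentive would not necessarily do that, because the within-person subtraction removes much of any overall performance difference. Loss of interest, transfer and sudden discharge may relate to illness, but they plausibly remove both sicker and healthier patients, and none selects directly on spatial-frequency processing. Even a difference of 0.3 standard deviations would shift the mean by only about 0.08 standard deviations, against a confidence interval of roughly ±0.3 to ±0.4 for a subgroup of 30 to 45.

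The accuracy threshold could also matter, since unfiltered accuracy is part of the outcome. Retaining lucky unfiltered scores and removing near-chance performers, who have little accuracy to lose, tends to enlarge the mean loss. However, judging gender from unfiltered faces is easy, and 61% is only about 22 of 36 trials if the conditions are equally divided. Most testable patients should be well above that, and most exclusions here arise for other reasons, so this effect is probably small.

The figure should therefore be close to the true mean for patients testable at admission, with sampling error probably exceeding selection bias and the confidence interval giving a reasonable guide to its uncertainty. Recalculating it from everyone with admission data, with and without the accuracy threshold, would check this at no extra testing cost.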